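Dear colleague,

How do you know that a construct works where you need it? One designed to silence several fungal genes can succeed in culture while some targets escape inside the host plant, possibly because the genes regulate one another. The whole family may then look dispensable for infection.

Fly geneticists meet something similar with GAL80, a repressor used to keep a transgene off in selected neurons. Its promoter's reported pattern promises more than it delivers, probably because some cells make too little repressor, and supposedly excluded neurons remain in the experiment.

Both tools are trusted on evidence from another setting. Now take your plan.

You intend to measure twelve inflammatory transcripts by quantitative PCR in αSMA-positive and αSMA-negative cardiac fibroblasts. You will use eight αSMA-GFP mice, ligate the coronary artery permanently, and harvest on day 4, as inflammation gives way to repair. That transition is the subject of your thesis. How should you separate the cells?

Sorting on GFP would borrow the reporter's reputation from older scars, and cells that escape a tool weaken the contrast it should create. Your escapers would be dark myofibroblasts in the negative tube, making activation seem to change those transcripts less than it does.

The reporter catches over 90% of αSMA-positive cells on day 10, but only about 20% on day 4, probably through lag. Its green cells are mostly genuine, yet its dark cells are no negative control. Since you cannot wait, sort on the protein. Apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors present. Exclude green cells from the negatives, and pilot a fixation-compatible extraction, since this workflow still needs validating.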